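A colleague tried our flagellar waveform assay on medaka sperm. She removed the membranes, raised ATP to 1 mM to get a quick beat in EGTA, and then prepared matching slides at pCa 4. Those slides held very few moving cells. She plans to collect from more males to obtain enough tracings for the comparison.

She should revisit ATP before using more fish, because she chose it without calcium present. In zebrafish, higher ATP gives faster but fewer beating sperm, and 150–200 µM can abolish movement at pCa 4. Medaka may differ, since many species tolerate millimolar levels.

I recommend testing 50, 100, 150 and 200 µM alongside her 1 mM, with and without calcium, adding 50 µM ADP throughout for more consistent frequencies. She should score percentage reactivated apart from speed, then run every slide at the concentration that keeps the most cells beating steadily in calcium.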